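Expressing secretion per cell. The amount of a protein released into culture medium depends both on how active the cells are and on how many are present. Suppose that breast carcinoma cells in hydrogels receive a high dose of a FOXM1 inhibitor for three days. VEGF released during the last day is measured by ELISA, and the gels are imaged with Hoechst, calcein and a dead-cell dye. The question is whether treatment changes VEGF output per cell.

The answer depends heavily on the denominator. An inhibitor such as FDI-6 can leave cells present but without Hoechst-visible nuclei, and a dead-cell dye need not reveal them. If half are overlooked, dividing by the nuclear count doubles the apparent secretion rate and could hide a true halving. Nuclear fragments counted as cells bias the rate the other way.

Obtain the denominator by segmenting calcein bodies with no requirement for a nucleus. Record dead cells too, then map DNA onto the bodies to score nuclei as intact, fragmented or undetectable. Scale the counts from the imaged volume to the whole gel and calculate:

Secretion rate = VEGF amount / (collection time × number of calcein-positive, dead-dye-negative cells).

Present the rate with the proportions of all cells having undetectable or fragmented nuclei. Where inseparable colonies are common, report their number and size and treat the per-cell rate as unreliable.

How widely other inhibitors cause this loss of staining is uncertain. Inspect overlays at every dose, and use nuclear counts only if nearly every body holds one nucleus.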